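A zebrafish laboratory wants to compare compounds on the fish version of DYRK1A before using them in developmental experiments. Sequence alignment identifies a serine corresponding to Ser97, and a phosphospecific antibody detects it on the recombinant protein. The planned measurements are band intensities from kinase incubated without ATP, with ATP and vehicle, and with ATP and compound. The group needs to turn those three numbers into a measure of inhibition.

A phosphosite band counts phosphate acquired during expression together with phosphate added in the tube. Call the first contribution B, the uninhibited gain G, and the fraction of activity remaining f. The three lanes then read B, B + G and B + fG, which gives

f = (compound − no ATP)/(vehicle − no ATP).

This is useful only when G stands well above the noise in B. Because DYRK1A phosphorylates Ser97 during folding, ordinary expression makes B large. Phosphatase reduces B but leaves mature protein, for which G is nearly zero. Cold expression also reduces B, yet wild type still has no G, apparently for lack of prior activation-loop tyrosine phosphorylation.

It follows that the preparation must both delay the reaction and imitate its prerequisite. Express Y319E or Y319D in E. coli at about 6 °C, purify it cold, and then supply ATP. Acidic Tyr321 variants are unusable because they aggregate.

Transfer to the fish protein needs checking. If it readily rephosphorylates after stripping, no mutant is needed. Otherwise, try aspartate and glutamate at the aligned tyrosines, starting with the Tyr319 counterpart, and compare expression temperatures. Keep a soluble variant with small B and large G, and verify hits on wild type during its synthesis.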